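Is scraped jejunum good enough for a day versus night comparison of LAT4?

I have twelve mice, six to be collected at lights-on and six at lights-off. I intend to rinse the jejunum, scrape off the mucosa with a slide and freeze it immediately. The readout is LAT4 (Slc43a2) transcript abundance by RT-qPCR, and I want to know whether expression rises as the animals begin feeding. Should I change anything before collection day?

Go ahead and scrape. Scraping becomes a concern when you want to blot a fragile membrane protein such as LAT4, probably because it ruptures cells and mixes their contents with mucus and digestive proteases. For that purpose, you would wash the gut and release intact villi with cold EDTA before lysis. You are measuring the transcript, which proteases do not cut, so scraped mucosa is suitable. Your priority is to stop RNases, and prompt freezing followed by denaturing lysis does that well.

1. Label RNase-free tubes beforehand, and have liquid nitrogen beside you. Dissect one mouse at a time so that no tissue waits.
2. Take the same stretch of jejunum from every animal, measured from the pylorus, because expression varies along the gut.
3. Flush it with ice-cold PBS, open it lengthwise and lay it lumen upward on a chilled plate.
4. Scrape with a clean slide, using similar pressure each time. Freeze the material at once and store it at −80°C.
5. Homogenize each sample directly in a guanidinium-based lysis reagent without letting it thaw first. Extract the RNA and treat it with DNase, including both collection times in every batch.
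6. Check concentration, purity and integrity. Reverse-transcribe equal amounts, and include controls without reverse transcriptase.
7. Run the qPCR with primers of verified efficiency, no-template controls and at least two reference genes. Confirm that the references are stable between your collection times, since some housekeeping genes cycle.
8. For each mouse, calculate ΔCt as the Slc43a2 Ct minus the mean reference Ct, and compare the groups on those values. With efficiencies near 100%, the fold change is 2^(−ΔΔCt), where ΔΔCt is the lights-off mean ΔCt minus the lights-on mean.

This will tell you whether the transcript differs between those two times, and your collection plan can stay as it is.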